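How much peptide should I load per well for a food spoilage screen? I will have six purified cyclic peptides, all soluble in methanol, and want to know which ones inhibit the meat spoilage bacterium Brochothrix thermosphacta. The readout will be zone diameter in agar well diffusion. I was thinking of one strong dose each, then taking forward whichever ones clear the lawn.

Give each peptide a wide range of doses. One strong dose assumes that zones can only grow or level off, and there is a known exception. A cyclic depsipeptide gives its largest zone against Lysinibacillus sphaericus at about 5 µg per well and none at 50 µg. Your plan would discard it. The cause is unknown, and whether other peptides or bacteria behave this way is not established, so you need to check yours. Switching to one low dose will not do, because too little compound also gives a blank.

1. Make one stock of each peptide and dilute it to deliver 0.05, 0.5, 5, 50 and 100 µg per well. This spread is the most important part of the design.

2. Apply every dose in 50 µL of methanol in a 7 mm well, in triplicate, and include a solvent-only control. Record concentration as well as mass, since it is unclear which governs the loss of the zone.

3. Measure all the zones and look at each peptide's whole series before judging it.

4. If a lower dose inhibits more than a higher one, add intermediate doses to locate both ends of the active range. Do not assume that your best dose will be 5 µg.

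5. Repeat any high-dose blanks on the same plate as an active dilution of the same stock. That rules out a dead stock or an insensitive lawn.

6. Report according to the pattern. Where zones rise or level off, use standard analysis within the tested range. Where they decline, give the lowest active, best and highest active doses, and do not fit a rising or saturating curve across the decline. Where every well is blank, report no activity at those doses in this assay.

Take forward any peptide that reproducibly inhibits beyond the solvent control anywhere in its series, even if its strongest well is blank.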